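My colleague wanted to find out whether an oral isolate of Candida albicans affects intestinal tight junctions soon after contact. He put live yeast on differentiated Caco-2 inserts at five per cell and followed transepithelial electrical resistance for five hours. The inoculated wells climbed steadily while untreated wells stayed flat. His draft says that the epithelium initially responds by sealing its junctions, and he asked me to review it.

Reading higher resistance as tighter junctions is customary, but live yeast produce such a rise for around six hours even when junctions are deteriorating. Settled yeast may contribute resistance themselves, though the mechanism is uncertain. For now, his draft can say only that resistance increased, as it does nonspecifically with yeast, and that junction status is unknown.

I recommend repeating the experiment with dye passage as the main outcome, including low and high doses and a harmless yeast. Lucifer Yellow goes into the upper chamber at 1 mg/mL with the inoculum. He should record lower-chamber fluorescence, F, at 425 nm excitation and 540 nm emission, starting immediately and continuing hourly for a minimum of seven hours. Stopping at five could miss a leak.

His sealing claim requires 100 × (treated F(t) − F(0)) / (control F(t) − F(0)) to fall dependably below 100. Values dependably above 100, without cell death, point to opening junctions. If membrane ZO-1 and occludin blots agree with the dye, he should believe them over the electrode.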